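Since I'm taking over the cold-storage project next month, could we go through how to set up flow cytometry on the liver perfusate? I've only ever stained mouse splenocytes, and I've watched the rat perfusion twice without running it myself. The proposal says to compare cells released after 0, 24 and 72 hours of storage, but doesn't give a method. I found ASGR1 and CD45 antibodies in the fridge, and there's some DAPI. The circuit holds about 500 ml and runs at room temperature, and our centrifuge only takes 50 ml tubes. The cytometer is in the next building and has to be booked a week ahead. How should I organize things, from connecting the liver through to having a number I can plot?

Aim to plot hepatocytes and leukocytes released per gram of liver over the whole recirculation. Book the cytometer first, schedule surgeries backward, and do one supervised practice run.

1. Check that both antibodies recognize rat and have compatible fluorophores. Titrate on rat liver cells and splenocytes.
2. Weigh the liver and connect the portal vein without bubbles. Divert the first 100 ml, then recirculate the remaining 400 ml for three hours at 1 to 2 ml/min/g, with the same pressure limit each time. Badly injured livers yield intact hepatocytes late, so an early sample can make 72 hours look healthier than 24.
3. At the end, before any fresh flush, record the circuit volume, mix well and take 50 ml onto ice.
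4. Within an hour, spin at 200 g for five minutes, saving supernatant for ALT, which catches burst cells.
5. Block with rat serum, stain in 100 µl for 30 minutes on ice, wash and resuspend in 500 µl.
6. Filter at 100 µm, since splenocyte strainers can trap hepatocytes. Add DAPI and counting beads at the cytometer, and mix just before running.
7. Use log scatter with lower voltages, plus unstained and single-stain controls. Count ASGR1-positive, CD45-negative cells and CD45-positive cells, including DAPI-positive ones.
8. Multiply bead-corrected cells per tube by circuit volume over 50 ml, then divide by liver weight. Also report hepatocytes as a percentage of all cells.

Plot one point per liver, aiming for five per group. If ASGR1 stains poorly, count large CD45-negative cells and confirm by microscopy.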